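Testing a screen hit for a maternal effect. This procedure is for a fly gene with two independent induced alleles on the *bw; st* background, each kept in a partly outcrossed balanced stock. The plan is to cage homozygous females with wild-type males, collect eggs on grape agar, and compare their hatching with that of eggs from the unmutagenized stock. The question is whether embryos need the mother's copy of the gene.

1. Add balancer heterozygote mothers, with the same fathers, and compare the controls first. At 25°C, *bw; st* can hatch just half its eggs against their four-fifths or more, shifting a mutant's deficit by about 30 points.
2. Score 300 to 400 eggs per genotype at 48 hours, across several collections. Two healthy controls permit direct comparison with the parent.
3. Otherwise, fix at least 150 eggs per cross at 50 and 90 minutes. Use DAPI for staging and a sperm tail marker for fertilization. Cycle ≈ 1 + log2(nuclei) through cycle 8; peripheral nuclei indicate later cycles.
4. Compare stages with, then without, eggs that have not completed cycle 1, treating all genotypes alike. If, as seems likely, the parent's eggs fail by that point, the remainder gives a fair test of later delay.
5. Record both analyses and the excluded fractions, because exclusion hides earlier mutant effects and cannot quantify the mutation's hatching cost.
6. When both alleles lag behind agreeing controls, confirm by transgenic rescue. For any other outcome, try outcrossing before making a claim.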